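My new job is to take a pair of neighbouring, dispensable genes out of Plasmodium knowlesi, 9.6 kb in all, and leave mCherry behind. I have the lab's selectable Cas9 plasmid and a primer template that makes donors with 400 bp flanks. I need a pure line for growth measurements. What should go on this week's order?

If I cut midway, each arm lies 4.8 kb off. That is fine, because in this parasite the edited portion of survivors shrinks only gradually with distance. The primer template is what I must change. Out there, 400 bp arms yield little and unreliably, whereas 800 bp arms recoup much of the shortfall. I'll pencil in about half edited, knowing the exact gain is uncertain. That still leaves a mixture, so I'm ordering one central guide and primers for 800 bp arms, and booking time to clone and check for mCherry integration and loss of both genes.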